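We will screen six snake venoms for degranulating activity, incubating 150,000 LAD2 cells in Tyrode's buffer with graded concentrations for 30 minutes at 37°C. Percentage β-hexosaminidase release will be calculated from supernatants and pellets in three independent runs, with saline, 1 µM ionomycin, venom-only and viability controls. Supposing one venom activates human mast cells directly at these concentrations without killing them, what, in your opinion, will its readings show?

Your assay depends on LAD2 cells having the pathway the venom uses, and on the released enzyme being measured faithfully.

LAD2 cells do differ from primary mast cells, including in their maturity and granule protease content. To change the answer, though, they would have to lack the relevant pathway or respond through one that primary cells lack. They contain ample β-hexosaminidase, degranulate well and express MRGPRX2, a major route by which basic venom peptides activate human skin mast cells. Given your supposition of direct activation, a missed or spurious response is unlikely. The cell line may affect the potency and maximum you measure, and it will represent skin mast cells better than those with little MRGPRX2, such as most lung mast cells.

Venom could also contribute colour or enzyme activity to the assay, but your venom-only wells will reveal that background for subtraction. Loss of signal would require venom proteases to destroy much of a fairly robust lysosomal enzyme during a short incubation. That is unlikely, and it would show up as a fall in the combined supernatant and pellet activity. Leakage from dead cells is excluded by your premise and checked by the viability controls.

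I expect that venom to give a concentration-dependent rise in percentage β-hexosaminidase release above saline, levelling off if your range extends high enough. Supernatant activity should rise as pellet activity falls, with the total approximately constant. As rough guides, saline should give 10% or less, ionomycin around 50–80%, and an effective venom some tens of percent, although it need not match ionomycin. Viability should remain close to that of the saline control, and venom-only readings should be near blank. You can read that pattern as direct, noncytotoxic degranulation.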